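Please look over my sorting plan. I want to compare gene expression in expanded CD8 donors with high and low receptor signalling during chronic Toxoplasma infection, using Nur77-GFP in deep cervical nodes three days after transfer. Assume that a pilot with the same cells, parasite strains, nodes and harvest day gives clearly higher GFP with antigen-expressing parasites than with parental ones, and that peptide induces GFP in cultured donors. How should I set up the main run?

Sort on GFP as you propose. The known difficulty comes seven days after transfer, when expanded CD8 cells in a chronic Toxoplasma infection can show similar GFP with and without antigen despite a large difference in division-dye dilution. Under those conditions the dye has to decide. The pilot you describe is exactly the check that an earlier harvest needs, and separation of the two infections means that the reporter works at your time point.

Keep the expansion protocol, cell dose, stage of infection and three-day interval unchanged. Include time-matched parental-infected recipients, and process their deep cervical nodes alongside the test samples. Keep the cells cold, and gate on live, single CD8 cells bearing the donor marker.

Set the GFP-high boundary above the bulk of the parental donor distribution, and apply it to every mouse. Run peptide-stimulated donors as the positive control. Keep animals separate so that each provides a biological replicate, and collect the GFP-high and GFP-low fractions on day three for sequencing.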